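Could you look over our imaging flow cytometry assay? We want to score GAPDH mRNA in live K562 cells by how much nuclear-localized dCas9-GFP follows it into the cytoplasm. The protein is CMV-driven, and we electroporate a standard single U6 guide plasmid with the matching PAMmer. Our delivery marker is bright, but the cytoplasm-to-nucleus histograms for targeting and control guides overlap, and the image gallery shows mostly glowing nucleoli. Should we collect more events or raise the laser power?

Neither is likely to help, because those nucleoli suggest that much of your dCas9 has no guide. One U6 unit can fall far short of CMV-driven protein, whatever instrument reads the cells. Rebuild the plasmid with three to six GAPDH units, giving each its own promoter, spacer, scaffold and terminator, and keep the PAMmer. If you can, also reduce dCas9 with a doxycycline-inducible promoter, since surplus protein leaks into your cytoplasmic mask. The evidence comes mainly from U2OS cells, so run one, three and six copies against copy-matched non-targeting plasmids and see whether the histograms separate.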